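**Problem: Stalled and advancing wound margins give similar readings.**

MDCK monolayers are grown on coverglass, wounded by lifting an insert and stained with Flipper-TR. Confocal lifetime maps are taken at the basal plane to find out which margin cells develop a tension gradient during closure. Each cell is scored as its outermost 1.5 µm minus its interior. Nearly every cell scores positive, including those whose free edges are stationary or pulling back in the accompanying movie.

**Likely cause:** The score is dominated by a 1–2 µm rim that appears regardless of protrusion. At a free edge, the section probably captures non-adherent membrane, whose lifetime on glass is around 0.25 ns longer. The protrusion signal amounts to only about 0.2 ns spread across at least 10 µm.

**Remedy:** Score the slope behind the rim.

1. Sort free edges into protruding and retracting using the movie.
2. Build lifetime profiles in 0.5 µm steps of distance d from the edge.
3. Exclude, from every profile, the distance that the pooled retracting profile takes to flatten. Try 2–3 µm first.
4. Fit τ(d) = a − G·d out to 10–12 µm, using a shorter common window if profiles plateau or approach another cell boundary. Report G in ns/µm.

**Verification:** These distances are rules of thumb. Retracting edges should now score near zero, and a cutoff 1 µm deeper should give much the same G. Treat very thin lamellipodia cautiously, as their two membranes may overlap optically beyond the excluded zone.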